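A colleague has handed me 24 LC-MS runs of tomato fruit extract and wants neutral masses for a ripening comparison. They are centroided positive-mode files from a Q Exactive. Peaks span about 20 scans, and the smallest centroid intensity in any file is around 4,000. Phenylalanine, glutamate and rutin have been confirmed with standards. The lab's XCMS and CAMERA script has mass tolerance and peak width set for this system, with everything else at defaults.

CAMERA needs at least two related ions for each mass, so I should consider whether peak picking will leave it those. The default centWave prefilter, `c(3, 100)`, causes trouble when real adducts and fragments fail to reach 100 in three scans. That can happen in centroided TripleTOF data, where the protonated ions survive alone and the table still looks respectable.

Here, though, the weakest recorded centroid is around 4,000, forty times the threshold, and the peaks span plenty of scans. The cutoff is an absolute intensity, so every recorded point already clears it. It cannot be removing companions for being faint, and I have no reason to disable it.

I'll run the lab script as it stands: pick peaks, align and match them across samples, group co-eluting features, and annotate isotopes and adducts. As usual, I'll confirm that the three known compounds get the right masses and overlay chromatograms for assignments that matter. Unannotated features will stay in the table as tentative [M+H]+ candidates, and then the list can go to my colleague.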